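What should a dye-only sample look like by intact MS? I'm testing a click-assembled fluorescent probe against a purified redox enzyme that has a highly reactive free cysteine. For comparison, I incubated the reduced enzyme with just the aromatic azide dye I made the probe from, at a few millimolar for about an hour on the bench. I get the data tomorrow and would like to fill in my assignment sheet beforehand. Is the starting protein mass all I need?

No, add two entries. Reactive thiols can attack aryl azides under those conditions, even without copper or alkyne. Look for a sulfenamide at protein mass + azide mass − 28.01 Da, and for sulfur loss at protein mass − 32.06 Da, making sure your deconvolution reaches that low. Both should be absent if you block the cysteine first. The evidence comes from one protein and one dye, so measure the amounts yourself. For a fair dye-only comparison, use the corresponding amine, since your finished probe no longer contains an azide.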